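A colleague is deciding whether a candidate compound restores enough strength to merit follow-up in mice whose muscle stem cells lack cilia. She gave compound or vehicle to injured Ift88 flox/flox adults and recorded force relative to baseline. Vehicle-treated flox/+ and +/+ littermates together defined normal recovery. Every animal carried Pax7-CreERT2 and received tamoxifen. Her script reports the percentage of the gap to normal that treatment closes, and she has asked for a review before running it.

The definition of normal recovery needs to change. Her flox/+ mice have lost one Ift88 allele in their stem cells, and that alone can reduce ciliation and weaken regeneration. Averaging them into the reference lowers the target, so a partly effective compound could appear to restore full strength.

She should calculate rescue as (treated knockout − vehicle knockout)/(vehicle +/+ − vehicle knockout), using group means of normalized force, and report a confidence interval. The heterozygotes belong in a separate column.

With the mixed reference, the denominator is multiplied by (1 − ph), where p is the proportion of heterozygotes and h is the fraction of the knockout deficit they show. For illustration, p = 2/3 and h = 0.5 would make a compound that closes two thirds of the real gap look like a complete rescue.

Support for any particular value of h is slight, so she should not apply an assumed correction. She can inspect the three vehicle-treated genotypes directly and add +/+ littermates if there are too few to support the decision.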